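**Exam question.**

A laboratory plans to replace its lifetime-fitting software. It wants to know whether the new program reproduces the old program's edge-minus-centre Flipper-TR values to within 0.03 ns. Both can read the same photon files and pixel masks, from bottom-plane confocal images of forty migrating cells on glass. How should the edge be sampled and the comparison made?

**Model answer.** An edge region may include adjoining material, whose signal is then credited to the intended structure. That misleads when the conclusion depends on where the signal originates.

On glass, adhered membrane reads about 0.25 ns shorter than free membrane. Bottom-plane images show an actin-independent rim of 1–2 µm, probably because the slice catches membrane curving upward. A claim about protrusive tension would need the roughly linear decline beyond it, over about 10 µm, judged against actin-arrested cells.

Here the rim will be present, but both programs receive identical photons from identical pixels. Whatever produced those photons, any disagreement comes from the fitting. Use an ordinary outer band and central region, with the same masks and decay model in both programs. Calculate paired differences for all forty cells, and check that the limits of agreement lie within ±0.03 ns.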